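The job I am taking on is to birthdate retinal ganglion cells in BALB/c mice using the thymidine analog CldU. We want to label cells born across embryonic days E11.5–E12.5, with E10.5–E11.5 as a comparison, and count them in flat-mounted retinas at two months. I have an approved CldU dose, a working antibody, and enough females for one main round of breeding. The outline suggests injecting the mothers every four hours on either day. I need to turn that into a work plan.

I should run a small survival check before the main breeding round, starting with injections six hours apart.

My reason comes from EdU in ICR mice. There, six injections four hours apart at E10.5–E11.5 let somewhat more than half the pups reach adulthood. Frequent injections at E11.5–E12.5, probably on the same schedule, leave almost all stillborn or abandoned. For that later day, four injections of 15 mg/kg, six hours apart, do yield adults. Our outline is designed only to avoid missing dividing cells, and it assumes that the two days are interchangeable. If that is wrong for us, I might learn it only at delivery, with my one cohort spent.

I am changing both strain and analog, so the ICR tolerances may not apply, and six-hour spacing is something to try and adjust. These are my steps.

1. I will mate a few females concurrently and count noon on the day of the plug as E0.5.
2. I will randomly assign them to injections at E10.5–E11.5, injections at E11.5–E12.5, or no injections, with a few dams in each group. No dam will be dosed on both days.
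3. Treated dams will get four injections of our approved CldU dose, six hours apart.
4. All groups will have the same housing and care, and will deliver and nurse their litters. I have to wait through nursing because pups born alive can still be abandoned.
5. For each group, I will divide the total pups weaned by the number of pregnant dams, keeping any dam that loses her whole litter in the count.
6. I will compare each treated group with the uninjected one, judging each day separately. If a schedule leaves too few pups for the retinal counts, I will adjust it and check again.

The main round will use whichever schedule supplies enough weaned pups for each day.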